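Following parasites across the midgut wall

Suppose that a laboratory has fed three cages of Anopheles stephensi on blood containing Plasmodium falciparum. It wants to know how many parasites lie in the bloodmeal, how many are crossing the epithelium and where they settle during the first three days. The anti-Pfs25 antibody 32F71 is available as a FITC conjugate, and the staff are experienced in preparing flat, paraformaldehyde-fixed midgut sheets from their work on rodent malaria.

Keep paraformaldehyde away from material intended for 32F71, and choose the preparation by stage. This clone apparently fails to recognise ookinetes fixed that way, so infected sheets can look as blank as uninfected controls. An altered epitope is the likely but unproven explanation. First split a known infected batch and compare unfixed staining with any intended fixation.

For early oocysts, stain intact, unfixed guts at 56–62 hours with FITC-32F71 in PBS without detergent. Titrate the antibody, starting with 30 minutes at room temperature. Wash, mount in a known orientation and image promptly within containment, looking for green-rimmed spheres on the basal surface.

For invading ookinetes, cut blood-filled guts collected at 28–32 hours into complete, oriented series of 2 µm sections. Stain with Giemsa, examine at 400–1000× and follow parasites between sections to count each once. Score those before, within and beyond the epithelium separately.

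For bloodmeal stages, air-dry homogenate on coated slides and fix in ice-cold acetone for two minutes before staining. Finally, count oocysts in reserved mosquitoes on day 10. Plentiful oocysts after blank early preparations indicate failed detection.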